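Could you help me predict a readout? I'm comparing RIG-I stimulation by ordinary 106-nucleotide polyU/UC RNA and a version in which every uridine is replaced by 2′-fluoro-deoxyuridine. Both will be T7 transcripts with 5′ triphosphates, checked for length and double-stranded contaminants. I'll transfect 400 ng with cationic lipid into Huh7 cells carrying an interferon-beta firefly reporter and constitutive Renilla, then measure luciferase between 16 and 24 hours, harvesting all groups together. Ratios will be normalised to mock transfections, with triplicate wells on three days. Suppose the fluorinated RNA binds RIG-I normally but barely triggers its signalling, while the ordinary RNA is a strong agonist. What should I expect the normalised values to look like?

Let's follow the signal from RNA to light. Firefly depends on signalling through MAVS to the interferon-beta promoter, so RIG-I binding alone earns nothing. Dividing by Renilla and then by mock sets our baseline at one.

Could another sensor respond to the fluorinated RNA and fill in the missing signal? It would need to rival a strong RIG-I agonist. Huh7 cells have little functional TLR3 or TLR7, 106 nucleotides is short for MDA5, and we have checked for double-stranded contaminants, so that is unlikely.

We might also ask whether fluorination changes delivery or lifetime. The phosphate charge that the lipid binds is unchanged, and equal masses give almost equal molar doses. Greater nuclease resistance could prolong exposure, but a lingering RNA that barely signals should still produce little firefly over this interval.

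We should therefore expect the ordinary RNA to give strong induction, roughly tens of times mock, with the exact size depending on the cells and reporter. The fluorinated RNA should sit near mock, at roughly one to a few times baseline, with broadly similar Renilla. That low value will reflect weak signalling, although showing that binding is preserved would take a separate assay.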